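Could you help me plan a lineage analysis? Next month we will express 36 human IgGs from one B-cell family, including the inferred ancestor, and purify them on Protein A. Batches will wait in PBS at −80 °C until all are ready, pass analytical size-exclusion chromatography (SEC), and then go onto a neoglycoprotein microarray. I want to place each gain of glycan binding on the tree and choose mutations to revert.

A glycan array reports binding by damaged antibody as readily as native binding. IgG frozen in plain PBS can acquire selective-looking signals while its SEC trace stays normal, so you could credit a mutation with something the freezer did.

Protect every batch before it first freezes. Keep acid elution brief, follow with preparative SEC if possible, and measure concentration. Profile an unfrozen portion promptly. To the rest, add one volume of 1 M trehalose per four of antibody, giving 0.2 M, and multiply the concentration by 0.8. Quickly freeze 20 µL aliquots and thaw each once. Handle an IgG against a known protein identically.

Before annotating the tree, inspect dinitrophenylated BSA, Kdo trisaccharide and highly charged glycosaminoglycan spots. Leave clones unassigned if they bind only these, and express the important ones afresh. Count a gain when related glycans support it, the control lacks it, and an independent assay agrees. Only then choose reversions.

Protection over months is unproven, so compare each stored profile with its early reference.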